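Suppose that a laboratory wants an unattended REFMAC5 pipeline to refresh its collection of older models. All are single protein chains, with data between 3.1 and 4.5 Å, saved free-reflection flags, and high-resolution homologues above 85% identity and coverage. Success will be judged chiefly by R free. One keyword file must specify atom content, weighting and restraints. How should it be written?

Authors of defaults tend to switch on every option that looks like free information. However, an option can leave the number of unknowns untouched and still alter the function being minimised. If it does slight harm, a pipeline repeats that harm everywhere, and leaves no untreated result to expose it.

The tempting option here is riding hydrogens, which supply steric information from positions already in the model. Contrary to expectation, they usually raise R free in REFMAC5 by about half a percentage point at worse than 3 Å. This is an observation without an explanation, and it comes from version 5.8.0107. If the laboratory's version behaves alike, most of the collection would give up part of an expected gain of two or three points.

The file should therefore specify MAKE HYDROGEN NO. It should leave X-ray weighting automatic, because resolution does not predict the best fixed weight. The pipeline should call it for two consecutive jobs. The first applies ProSMART homologue restraints for 40 cycles, drawing each model towards its reference. The second drops these and applies jelly-body restraints at sigma 0.01 for 20 cycles.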